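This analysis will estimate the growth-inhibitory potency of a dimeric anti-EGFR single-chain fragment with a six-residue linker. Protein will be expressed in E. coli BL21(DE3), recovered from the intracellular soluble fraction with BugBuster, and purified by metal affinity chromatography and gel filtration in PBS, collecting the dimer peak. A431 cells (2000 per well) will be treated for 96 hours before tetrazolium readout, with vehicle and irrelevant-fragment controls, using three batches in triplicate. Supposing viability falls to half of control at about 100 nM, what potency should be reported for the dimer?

A six-residue linker is too short for the heavy and light variable domains of one chain to pair, so two chains associate to form a dimer with two EGFR-binding sites. BugBuster releases soluble protein, including the periplasmic contents, under mild conditions. Metal affinity chromatography captures the fragment, and gel filtration separates the dimer from aggregates, monomer and larger assemblies while exchanging it into PBS.

Recovery from lysed cells raises the question of whether the protein is folded as secreted material would be. To shift the potency twofold, about half of the purified dimer would have to be inactive. Badly folded variable domains tend to aggregate or be degraded, whereas this material must stay soluble and pair into a species of the correct size. Those steps do not prove that every molecule is active, but they make a large inactive fraction unlikely. The extraction route should mainly affect yield and the proportions of different assemblies, and only the dimer peak will be assayed.

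The tetrazolium signal will be blank-corrected and normalised to vehicle, with the irrelevant fragment showing any nonspecific effect of the preparation. Each batch will be fitted separately, and the three estimates will be summarised as a geometric mean with their spread.

Provided the irrelevant fragment is inactive, the dimer will be reported as inhibiting A431 growth with an IC50 of about 100 nM at 96 hours, with concentration expressed as moles of dimer.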